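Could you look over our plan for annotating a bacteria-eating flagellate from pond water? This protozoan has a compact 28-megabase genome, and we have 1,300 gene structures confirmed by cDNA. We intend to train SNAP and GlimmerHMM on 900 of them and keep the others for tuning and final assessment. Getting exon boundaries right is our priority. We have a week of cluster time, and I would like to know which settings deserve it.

Spend it first on the flanking DNA exported with those genes, which can be as influential as training set size. Prepare the same 900 with 250, 500 and 1,000 bases on both sides. Train each program three times, compare exact exon matches within your tuning genes, and pick a length independently for each. The conventional 1,000 may suit GlimmerHMM but leave SNAP up to ten or so points worse in exon sensitivity and specificity. That expectation rests on limited evidence, so resample your training genes before trusting the winner.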